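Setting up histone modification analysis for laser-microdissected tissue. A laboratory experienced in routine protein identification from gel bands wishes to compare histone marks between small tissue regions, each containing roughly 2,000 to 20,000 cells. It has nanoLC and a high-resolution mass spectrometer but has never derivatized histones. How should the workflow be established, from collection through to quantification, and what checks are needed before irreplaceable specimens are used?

I would build on the laboratory's gel experience, using in-gel lysine propionylation, trypsin digestion and N-terminal labeling with phenyl isocyanate (PIC). Propionylation restricts cleavage to arginine, while PIC improves retention of short peptides.

Establish the chemistry on 0.5 to 1 µg of commercial histones, then dilute toward 20 ng. Next, test expendable, identically preserved tissue at 2,000, 5,000 and 20,000 cells in triplicate. Expect many common marks at the low end, while full H3K27/K36 coverage may require pooling to roughly 100,000 cells.

Collect matched cell numbers from lightly hematoxylin-stained 10 µm sections, preferably frozen, into low-binding tubes. Lyse directly in SDS buffer, since histone purification loses too much. Paraffin material needs dewaxing and heat reversal of crosslinks, and fixation can distort some methylation measurements. Run a short gel and excise 10 to 20 kDa, guided by a histone standard several lanes away.

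Propionylate with propionic anhydride, keeping the pH near 8, wash thoroughly, and digest overnight with about 50 to 100 ng trypsin. Use triethylammonium bicarbonate, because the usual ammonium bicarbonate consumes the reagents. Extract with 50% then 100% acetonitrile, omitting the customary formic acid, which impairs labeling. Concentrate and bring to 10 µl buffered at pH 8.5. In a fume hood, add 3 µl of fresh 5% (v/v) PIC in acetonitrile, incubate for 90 minutes at 37 °C, then acidify and desalt. The in-solution recipe (1% stock, one hour) can leave gel extracts partly unlabeled, weakening rare marks.

Start with a 60 to 90 minute gradient and data-dependent acquisition, adding targeted scans for weak marks. Quantify in Skyline or EpiProfile, expressing each form as a fraction of all forms of that peptide. Coeluting positional isomers require fragment ions. Heavy-labeled histones added at lysis improve comparisons.

Before committing specimens, aim for labeling above 95% (estimated by searching with PIC as a variable modification), replicate CVs below 20% for the marks of interest, stable ratios across inputs and clean blanks. Confirm that acetylation and trimethylation are distinguished, and that deacetylase inhibitor treatment of cultured cells gives the expected acetylation increase. Then randomize specimens across batches, keeping paired regions together and including a pooled reference. If gel losses limit the smallest samples, compare SP3 bead cleanup.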